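Can a process fail while its output looks healthy? In mammalian cells lacking the sorting factor AP-1, cargo can leave the Golgi at normal speed, escaping through apparently unsorted tubules. The delay shows once the microtubules supporting those tubules are dismantled.

Likewise, bacteria engineered to insert phosphoserine at a stop codon can give excellent protein yields when insertion fails. If they lack the termination factor RF1, ordinary amino acids fill the position. Both measurements count a substitute's work as success.

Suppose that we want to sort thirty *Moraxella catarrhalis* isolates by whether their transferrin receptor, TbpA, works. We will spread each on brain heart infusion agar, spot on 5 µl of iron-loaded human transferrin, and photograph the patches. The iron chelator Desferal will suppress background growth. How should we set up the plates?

A patch, like export or yield, does not reveal what produced it, so a substitute can conceal a failure. Here the substitute is probably uptake of iron shed by transferrin. At 20 µg/ml Desferal, a reference strain lacking TbpA grows fully against a clear background, so defective isolates could pass.

Choose the concentration by where a receptor-null mutant fails. Titrate it beside wild type across 10–50 µg/ml, expecting a usable range of 30–50. Compare isolates at about 40, with the mutant in every run. Retest negatives at 30 before blaming their receptors, because high concentrations also stop cells lacking accessory genes.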